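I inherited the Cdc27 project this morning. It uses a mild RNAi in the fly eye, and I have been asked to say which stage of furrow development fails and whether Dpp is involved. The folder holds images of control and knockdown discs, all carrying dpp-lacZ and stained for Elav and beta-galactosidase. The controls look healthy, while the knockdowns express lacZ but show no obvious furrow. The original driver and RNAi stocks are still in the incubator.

Normally I would compare these images and call this failed initiation, but that assumes dpp-lacZ is harmless in weakened tissue, which healthy controls cannot show. It could be abolishing a furrow that would otherwise just move poorly. I'll rear four sibling genotypes at one temperature: driver alone, plus reporter, plus RNAi, and plus both. If furrow frequency or Elav-positive area per eye field shows a different knockdown effect with the reporter, that chromosome is a modifier. My diagnosis will come from reporter-free discs, using posterior medial photoreceptors as evidence of initiation and phospho-Mad for Dpp activity.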